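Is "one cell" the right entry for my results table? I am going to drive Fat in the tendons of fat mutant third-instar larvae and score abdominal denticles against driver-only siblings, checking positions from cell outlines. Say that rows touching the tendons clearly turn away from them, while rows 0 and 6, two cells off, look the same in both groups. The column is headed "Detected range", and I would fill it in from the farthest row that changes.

A hurried reading can overstate range in mutant larval skin by counting a faint shift two cells out, since those appear even without the binding partner. Claiming such a row takes a partner-lacking control with its own baseline.

In your scenario, however, the farthest changed row touches the tendon, so there is no distant shift to misread. Driver-only siblings are a suitable comparison for a clear response in adjacent cells. Go ahead with your usual scoring and enter one cell as the detected range.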